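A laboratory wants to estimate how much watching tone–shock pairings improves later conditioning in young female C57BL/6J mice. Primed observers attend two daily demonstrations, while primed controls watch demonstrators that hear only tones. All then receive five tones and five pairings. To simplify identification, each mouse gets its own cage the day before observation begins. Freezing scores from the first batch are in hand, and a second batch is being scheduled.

Each score is 100 times the seconds immobile divided by the seconds scored. The first paired shock follows scoring on trial 6, so trials 7–10 reflect direct acquisition.

Their mean depends on what the mouse watched and how it lived. Let O equal 1 for watching pairings and I equal 1 for isolation, with each otherwise 0:

Expected freezing = a + bO + cI + dOI.

Subtracting identically housed controls leaves b for grouped mice but b + d for isolated mice. Matching therefore cancels the general housing effect, c, while leaving any loss of observational benefit, d.

C57BL/6J observers isolated from 24 hours beforehand tend to acquire fear less well, which means c + d is negative. The first batch may therefore underestimate b.

To obtain b, set I to zero. Keep observers in stable groups of about four for two to four weeks, identify them by tail marks, reunite them between sessions, and limit solitary holding before testing to about 15 minutes.

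The evidence is sparse and does not separate c from d. Running all four combinations concurrently estimates both.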